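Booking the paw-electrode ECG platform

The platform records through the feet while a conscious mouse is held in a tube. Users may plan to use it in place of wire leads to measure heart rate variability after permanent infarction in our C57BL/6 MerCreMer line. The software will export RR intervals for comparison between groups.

1. Settle the strain first, because these mice are still restrained. Infarction barely alters variability in this line, while its 129/Sv hybrids drop around 60–80% below unoperated mice.

2. Record your own infarcted and sham animals for ten minutes on day 7, since results aren't uniform across labs.

3. If variability is clearly reduced, book the full series, as the line suits your setup.

4. Otherwise, once infarcts and adequate numbers are confirmed, try a sham-controlled F1 hybrid pilot. At least double the ligations, because about half of infarcted hybrids die.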